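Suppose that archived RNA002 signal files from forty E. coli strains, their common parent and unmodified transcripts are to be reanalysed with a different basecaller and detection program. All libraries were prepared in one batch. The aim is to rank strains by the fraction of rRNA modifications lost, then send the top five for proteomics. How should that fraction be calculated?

Batch effects would ordinarily be the first concern, but these libraries were made together.

The subtler issue is the denominator, which should count opportunities to observe a loss. Including items that a detector never sees inflates the fraction, while deleting whole categories can remove the items that distinguish samples.

Scoring all 36 known sites could thus make even the parent look deficient, and dropping m6A could leave an RlmJ-deficient strain off the shortlist. ELIGOS normally calls m6A2030 but misses m6A1618, the three m5C sites and m4Cm1402. The cause is unknown and laboratories disagree, so that list cannot be assumed for different software.

Reanalyse the parent first, and admit each site individually according to whether it is called there, allowing about five nucleotides on either side. For each strain, divide the missing calls among well-covered admitted sites by the number of such sites. Label the rest undetermined. Before choosing the five strains, check each candidate's error rate, since one that remains at the parental level suggests a threshold artefact.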